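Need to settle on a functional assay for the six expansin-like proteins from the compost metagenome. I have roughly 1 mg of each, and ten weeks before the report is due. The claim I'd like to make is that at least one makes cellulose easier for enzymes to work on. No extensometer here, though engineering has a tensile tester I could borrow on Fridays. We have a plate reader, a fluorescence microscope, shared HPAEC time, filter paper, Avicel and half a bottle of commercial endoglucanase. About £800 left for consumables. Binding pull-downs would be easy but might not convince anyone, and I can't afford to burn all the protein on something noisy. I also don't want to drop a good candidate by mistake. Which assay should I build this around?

Build it around endoglucanase synergy on filter paper, read as reducing sugar with PAHBAH. That tests your claim directly and uses little protein.

1. Spend two weeks tuning without candidates. Use one 6 mm disc in 200 µL of 50 mM acetate, pH 5.5, at 37°C in sealed plates. Find two enzyme doses giving under 5% conversion, with replicate scatter below 10%. Also find one workable dose each at about pH 4 and 7 (in phosphate).
2. Exchange all six into the same buffer and screen at 2 and 20 µg per well, in quadruplicate at both enzyme doses. Preincubate for an hour, then sample 4 and 24 hours after adding enzyme. Include enzyme alone, candidate alone and enzyme plus matched BSA. This takes about 260 µg each.
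3. Alongside, run 20 µg in triplicate at the other two pH values, each with its own controls (about 160 µg more). An expansin's boost can vanish at the enzyme's own optimum, so a single pH could lose a good candidate, though your proteins may not behave this way. Retest negatives on Avicel before dropping them, since their preferences may differ.
4. Repeat the best on three separate days and confirm the products by HPAEC. A hit must beat the BSA control at the same pH after subtracting any sugar it releases alone. Report the extra sugar as well as the ratio, since low baselines inflate ratios.

Spend some of the budget on a complete cellulase cocktail, in case a candidate mainly helps cellobiohydrolases. Keep about 300 µg of each for tensile tests on narrow, wet paper strips. These are noisier, but could support a weakening claim if synergy fails. Pull-downs are only worth doing as supporting evidence.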